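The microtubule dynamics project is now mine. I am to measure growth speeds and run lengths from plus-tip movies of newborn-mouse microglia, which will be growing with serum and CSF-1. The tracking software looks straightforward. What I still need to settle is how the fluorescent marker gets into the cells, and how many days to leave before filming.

My instinct says mRNA, or an evolved capsid and nearly a week, but that underrates ordinary AAV. Single-stranded AAV-DJ labels these cells well enough to track by day two. Since results vary across labs, my first plate needs untreated and LPS wells beside the virus-only ones. I expect clean comets, normal survival and no activation; anything less, and I'll try a new dose or lot before switching methods. I'll order the CBh plus-tip eGFP version, apply it at an MOI of 5 × 10^4, and film at 48 hours.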